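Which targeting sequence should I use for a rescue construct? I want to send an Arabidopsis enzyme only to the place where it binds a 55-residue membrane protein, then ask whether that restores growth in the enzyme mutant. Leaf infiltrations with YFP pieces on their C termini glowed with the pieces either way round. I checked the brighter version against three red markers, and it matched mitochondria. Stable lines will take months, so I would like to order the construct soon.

Hold the order until you have localized the dimmer version too. Swapping fragments can change which organelles light up, because either the roughly 18 kDa nYFP or the 9 kDa cYFP can interfere with sorting. Your protein is smaller than both. If the complex has a second home, a failed mitochondrial rescue could mislead you badly.

The decisive experiment is a grid of two pairings by three markers, imaged together. Add negative controls and samples containing each fluorophore alone. Mix strains equally to a combined OD600 near 0.3 and look at live leaves on the third day. Try lower and higher densities afterward, as overloading can create extra destinations and clumps.

Run the grid three times and analyze each pairing on its own. About ten regions will do for Pearson and thresholded Manders coefficients, with Costes randomization to assess chance overlap. Record movies to verify that signal stays with moving organelles. Take line profiles as well, since yellow extending past a matrix marker hints at the outer membrane, which would call for a different targeting sequence.

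Then move the small protein's tag to the N terminus and repeat. Look for positively charged residues next to its membrane span, as these may steer it. Any unmatched fluorescence calls for Golgi and endoplasmic reticulum markers.

View each protein by itself with whole YFP, too. Sites that require the partner may reflect recruitment, but reassembled YFP can also lock proteins together.

Where versions conflict, report them all and mutate the likely signal with the tag at the opposite end. Loss of the same site points to tag masking. Immunolocalization without a tag provides an independent check.

Support for this concern comes from limited overexpression work, so your pair may be unaffected. Build one rescue construct for each location that survives these tests.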